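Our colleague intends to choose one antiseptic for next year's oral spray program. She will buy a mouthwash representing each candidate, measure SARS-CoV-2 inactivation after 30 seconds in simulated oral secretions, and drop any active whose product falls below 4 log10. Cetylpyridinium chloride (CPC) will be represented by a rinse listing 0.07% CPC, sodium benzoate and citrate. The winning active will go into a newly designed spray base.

This screen could discard an excellent candidate. Benzoate suppresses CPC's killing of SARS-CoV-2 in vitro. Expect a rinse of this type to reach only about 3 log10, although 0.07% CPC on its own exceeds 5. The cutoff lies between those values, so CPC would be rejected because of a formulation that the spray need never use.

The selection should rest on solutions of the individual actives, each at its product's concentration. Alongside them, she should add back suspect excipients one per solution, starting with benzoate for CPC. All arms need the same pH, soil load and 30-second contact. A drop relative to the unmixed active identifies an ingredient to avoid in the new base. Where both members of a pair reach the detection limit, she should repeat with a shorter exposure before calling them compatible.

The purchased bottles can stay in the run, with their scores recorded as product performance. I recommend approving the screen with this revision, ranking the candidates on their results alone, and leaving benzoate out of the first CPC prototype.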